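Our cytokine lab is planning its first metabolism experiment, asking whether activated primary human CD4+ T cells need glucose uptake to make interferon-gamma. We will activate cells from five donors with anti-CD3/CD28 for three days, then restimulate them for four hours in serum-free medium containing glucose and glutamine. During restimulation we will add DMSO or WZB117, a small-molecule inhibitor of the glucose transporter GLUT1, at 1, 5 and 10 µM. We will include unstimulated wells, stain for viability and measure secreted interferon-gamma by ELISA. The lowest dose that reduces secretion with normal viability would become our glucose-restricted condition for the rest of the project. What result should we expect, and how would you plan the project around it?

The conventional expectation is that interferon-gamma falls with dose, because activated T cells are highly glycolytic and glucose supports cytokine production. Reading WZB117 that way requires that it substantially restrict glucose use and affect secretion by no other route.

Cell death is covered by the viability stain, and reduced proliferation can hardly explain a four-hour result. Incomplete restriction is harder to dismiss. As background knowledge, WZB117 is characterized mainly in red cells and cancer lines that rely heavily on GLUT1, and glucose competes with it. Activated T cells also express GLUT3, which may be incompletely inhibited, and glutamine and stored glycogen could sustain a short response. Unchanged secretion would therefore not show that uptake is dispensable.

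A decrease is also ambiguous. Customary culture doses come largely from medium containing serum, where protein binds hydrophobic compounds. Unless this serum-free formulation contains albumin, the same dose could give much higher free exposure. Disturbance of mitochondria or calcium signaling could then suppress secretion within hours while cells still exclude a viability dye. Unstimulated wells would not reveal this, since they secrete little anyway.

The selection rule turns that risk into a problem for the whole project. It picks whichever dose lowers interferon-gamma and names it glucose restriction, assuming the answer without measuring glucose use. Removing glucose tests the question directly, and is easy without serum.

The best prediction, held with moderate confidence, is that glucose withdrawal will reduce secretion only partly. WZB117 may well reduce it at the upper doses, but suppression beyond that caused by complete withdrawal would point to another action.

Build the project on glucose withdrawal and add-back. Restimulate cells from each donor in the same glucose-free base with glutamine held constant and glucose restored across a range from zero to the usual level, measuring lactate alongside interferon-gamma to confirm that glycolysis falls. Define the restricted condition by that metabolic change, whatever the cytokine does, and leave WZB117 out of the definition.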